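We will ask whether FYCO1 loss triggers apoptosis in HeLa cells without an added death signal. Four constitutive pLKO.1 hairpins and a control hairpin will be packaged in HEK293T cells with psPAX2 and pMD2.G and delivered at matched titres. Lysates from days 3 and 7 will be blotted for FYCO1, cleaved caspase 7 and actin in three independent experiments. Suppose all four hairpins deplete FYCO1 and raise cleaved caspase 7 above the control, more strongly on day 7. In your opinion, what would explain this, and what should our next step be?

My first thought is whether HeLa cells suit this method. Lentiviral knockdown relies on cells that transduce readily and tolerate the vector, and the readout requires working caspases. HeLa cells meet these conditions. Their p53 is suppressed by HPV E6, but they can still activate caspase 7.

Could transduction supply the death signal? The control receives the same titre, so delivery alone cannot explain the difference. FYCO1 loss might sensitize cells to delivery stress, but that stress should peak in the first days and fade, whereas cleavage grows through day 7. That fits the cumulative effects of depletion better.

I also wonder about off-target toxicity. It is plausible for one hairpin, but four different sequences would all have to be more toxic than the control, which is much less likely.

I think FYCO1 loss itself promotes apoptosis in these cells without an added death signal, perhaps because disturbed vesicle traffic and autophagy let death signalling accumulate. Next I would rescue with hairpin-resistant FYCO1 at near-endogenous levels, and confirm actual death by annexin V staining with and without a pan-caspase inhibitor. Blotting for cleaved caspases 8 and 9 would then begin to identify the pathway.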